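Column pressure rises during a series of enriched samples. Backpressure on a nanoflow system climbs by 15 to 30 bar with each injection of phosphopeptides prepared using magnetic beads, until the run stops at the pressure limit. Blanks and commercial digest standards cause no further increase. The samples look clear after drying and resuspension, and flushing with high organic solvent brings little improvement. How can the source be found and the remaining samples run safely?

The likeliest cause is carried-over beads or fines, which are invisible and will not dissolve in organic solvent. Precipitated protein is less likely, and filtering helps with that too.

- Locate the blockage by depressurising, then disconnecting components from the emitter backwards and checking pressure at a fixed flow after each. Suspect the trap or column inlet.
- Backflush the trap to waste if permitted, or replace the blocked part.
- Put samples on the magnet for two minutes, transfer, spin at 16,000 g for ten minutes and leave the bottom few microlitres. A brown deposit points to beads.
- Pass them through a C8 StageTip plug in 50% acetonitrile, then dry and resuspend.

Inject one cleaned sample three times before resuming. If pressure still climbs, desalt on C18, accepting some loss of hydrophilic phosphopeptides.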